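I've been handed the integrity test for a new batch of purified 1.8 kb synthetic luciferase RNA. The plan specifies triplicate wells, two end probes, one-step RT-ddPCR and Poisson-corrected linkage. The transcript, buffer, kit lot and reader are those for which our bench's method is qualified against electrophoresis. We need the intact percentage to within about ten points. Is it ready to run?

This test calls a molecule whole only if two detections both succeed, so a failure at either gets recorded as damage. With RNA, a region that escapes reverse transcription can make a good batch look degraded. That can happen in either workflow, and labs disagree for reasons nobody knows, so an untried method needs checking on RNA of known integrity.

To mislead me, though, those failures would have to be frequent under my conditions. Two regions on short, purified synthetic RNA are where corrected one-step can come within a few points of electrophoresis, and our qualification covers exactly this setup. The check is already in place. I'll run the triplicates as planned.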